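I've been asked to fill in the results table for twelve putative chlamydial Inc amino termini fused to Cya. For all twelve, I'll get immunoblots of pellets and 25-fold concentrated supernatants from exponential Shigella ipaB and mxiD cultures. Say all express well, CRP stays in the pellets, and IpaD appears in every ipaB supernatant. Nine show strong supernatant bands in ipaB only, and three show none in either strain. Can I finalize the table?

The three negatives are the entries to think about. I'd distrust them if they came from colony blots, since Inc fusions without a halo usually turn out to be secreted in broth. But these come from fractionated liquid cultures, and all twelve constructs went through that assay in both strains. Nothing was judged or discarded on a plate.

So I can read the blots as they stand. Good pellet bands tell me that every fusion was made. CRP staying with the cells rules out lysis as the source of the supernatant bands. IpaD outside the ipaB cells tells me that secretion was working, including in the three cultures that released no fusion. The empty mxiD supernatants tie the release of the other nine to the type III apparatus, and those nine bands are strong, so I have no borderline trace to weigh.

I'll enter nine as carrying a signal recognized by Shigella and three as "no signal detected," and send off the table.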